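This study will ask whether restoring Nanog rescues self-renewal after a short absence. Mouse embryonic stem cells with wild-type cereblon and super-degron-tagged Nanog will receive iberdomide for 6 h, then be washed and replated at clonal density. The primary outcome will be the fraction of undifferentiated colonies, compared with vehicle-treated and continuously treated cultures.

We will verify lasting Nanog recovery before interpreting colonies. After vehicle, 10 nM or 1 μM and identical washes, we will measure Nanog and a reference separately at 0, 3, 6 and 24 h.

Tagged EGFP rebounds at 3 h but falls by 6 h after 1 μM, whereas 10 nM allows durable recovery to about 70%. Nanog's response remains an open question, and a relapse could mimic failed rescue. We will adopt 10 nM if it depletes sufficiently and alone sustains recovery.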